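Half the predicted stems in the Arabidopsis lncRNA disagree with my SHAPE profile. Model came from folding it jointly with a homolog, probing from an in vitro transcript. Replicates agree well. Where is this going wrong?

The joint model is the likeliest culprit. Plant lncRNAs often conserve little structure, and joint folding can impose shared stems on a poorly matched homolog. Refold the exact sequence you probed on its own with SHAPE restraints in RNAstructure or ViennaRNA, starting with slope 1.8 and intercept −0.6 kcal/mol, and calculate pairing probabilities. If the disputed stems vanish and lack compensatory changes in other Brassicaceae, drop them. If you used a pairwise stochastic grammar, a nearly identical homolog might also add false pairs, because such models can read conservation as evidence of pairing. To check, see whether the stems survive with a partner of about 55 to 80% identity.

Next comes a mismatch in coordinates or construct. Check the isoform, added flanks and numbering, and slide the profile a few positions each way. A sudden improvement reveals an offset. This takes minutes, so do it before refolding. Count only strong reactivity inside helices, above roughly 0.7 to 0.85 after normalization, as a conflict, because helix ends and G–U pairs can react and loops can be quiet.

The RNA could also adopt several folds or misfold reproducibly, which agreeing replicates would not reveal. Moderate reactivity across whole stems or multiple bands on a native gel would point that way. Compare your preparation with natively purified RNA, or heat, snap cool and refold it in 5 to 10 mM magnesium.

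If the full model stays ambiguous, report only regions with low reactivity and low Shannon entropy, and test any essential stem with disrupting and compensatory mutations.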